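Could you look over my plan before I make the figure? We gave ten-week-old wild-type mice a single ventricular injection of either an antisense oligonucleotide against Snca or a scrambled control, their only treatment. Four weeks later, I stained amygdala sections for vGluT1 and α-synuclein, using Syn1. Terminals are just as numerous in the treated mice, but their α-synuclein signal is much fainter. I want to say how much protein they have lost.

Most people would simply compare Syn1 intensity between groups, and here that is right. Syn1 can exaggerate loss when α-synuclein aggregates, because its epitope at residues 91–99 may become buried. That situation calls for confirmation with a C-terminal antibody. Your young wild-type mice received only an oligonucleotide, however, so nothing is driving aggregation.

Outline terminals using vGluT1, measure background-subtracted Syn1 intensity, and average within each mouse. Calculate percent loss as 100 × (1 − treated mean / control mean), and report it as knockdown. Your existing staining is enough.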